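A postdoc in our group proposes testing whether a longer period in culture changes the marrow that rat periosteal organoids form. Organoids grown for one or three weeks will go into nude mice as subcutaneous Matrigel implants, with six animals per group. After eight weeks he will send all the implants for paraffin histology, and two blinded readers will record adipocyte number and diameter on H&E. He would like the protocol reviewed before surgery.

Blinding is sensible, but both readers could agree on the wrong identity. Implants of this kind contain vacuoles with the appearance of adipocytes that stain with neither perilipin nor Oil Red O. The essential change is to preserve lipid at harvest, since his current processing would remove it for good.

1. Divide every implant after fixation, and keep one part for frozen sections, clear of ethanol, xylene and other lipid solvents.
2. Collect fatty marrow and give it exactly the same treatment, including any decalcification.
3. Obtain a perilipin antibody that recognizes rat and mouse.
4. Stain adjacent frozen sections of implant and control for perilipin and with Oil Red O.
5. Record double-positive vacuoles as adipocytes. For lipid alone, consider oil cysts or fat necrosis. Record double negatives as non-adipocytic spaces if the control works. If only perilipin stains, or the control fails, review the processing and repeat.
6. Attribute adipocytes to the organoids only with a donor marker such as RT1a, as most cells in the cavities are from the mouse.

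Should any implant end up entirely in paraffin, he should skip Oil Red O and stain for perilipin beside the control. Positive rims would identify adipocytes, while their absence would leave oil cysts possible.

Why do the vacuoles appear? The likeliest answer is that pockets of Matrigel persist. That is deduced from negative stains and has not been established. The spaces might instead hold lipid that goes undetected, since processing can extract it, antibody staining can fail, and dead adipocytes can leave oil without a perilipin rim. He should call a space gel only if he can demonstrate matrix within it.

This uncertainty does not alter the procedure, because appearance is insufficient under either explanation. He should go ahead with the amended harvest and have his readers count and size only verified adipocytes.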